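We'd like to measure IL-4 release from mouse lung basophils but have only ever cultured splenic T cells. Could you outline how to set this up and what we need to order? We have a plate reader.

I'd stimulate digested lung through FcεRI for three hours and measure IL-4 by ELISA. Unlike T cells, basophils are scarce and short-lived, but even naive digests can respond without enrichment or priming. Results vary between labs, so first check that yours give IL-4 above an isotype control.

Order collagenase IV, DNase I, 70 µm strainers, red cell lysis buffer, azide-free anti-FcεRIα (MAR-1) and its isotype, mouse IL-3, ionomycin and a sensitive mouse IL-4 ELISA. Don't rely on the activating anti-CD200R3 antibody Ba13, which can leave responsive lung basophils looking inactive. For counting basophils, get Fc block, a viability dye and antibodies to CD45, CD49b, FcεRI and c-Kit. Your usual RPMI with 10% FBS will do.

Perfuse the lungs with PBS, mince, and digest in 1 mg/mL collagenase with 50 µg/mL DNase for 30 to 45 minutes at 37°C. Strain, lyse red cells and stain an aliquot to count basophils, which are CD45 intermediate, CD49b and FcεRI positive, and c-Kit negative.

Plate a million cells in 200 µL per round-bottom well. Run duplicates of medium alone, isotype, MAR-1 (both 1 µg/mL), and ionomycin (1 µM) as the positive control. After three hours, while background is low, spin at 400 g for five minutes and freeze the supernatants at -80°C. Assay them with minimal dilution.

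If the signal is weak, pool three to five mice or use inflamed lungs, and enrich with CD49b (DX5) magnetic beads, which also capture NK cells. Aim for 5,000 to 10,000 basophils in 100 µL. You can also try IL-3 (10 ng/mL) plus anti-IgE (1 µg/mL). IL-3 needs its own wells because it induces some IL-4 as well as supporting survival.

To attribute the IL-4 firmly to basophils, sort them at a flow core, bearing in mind that staining IgE or FcεRI can activate them. If numbers are too low for ELISA, intracellular staining after stimulation with brefeldin A is a good fallback.

Practise first on bone marrow grown in IL-3 for seven to ten days, which gives plenty of basophils. Preload those with IgE if testing anti-IgE.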